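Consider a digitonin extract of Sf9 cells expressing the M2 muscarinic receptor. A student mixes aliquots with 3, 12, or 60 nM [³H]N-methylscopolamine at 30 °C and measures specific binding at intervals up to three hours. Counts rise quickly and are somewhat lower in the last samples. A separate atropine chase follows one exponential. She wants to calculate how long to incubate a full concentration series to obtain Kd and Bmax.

Begin with identical, unchanging sites. At constant free ligand L, binding follows B(t) = P[1 − exp(−k_obs·t)], where P is equilibrium binding and k_obs = k_on·L + k_off. Since k_obs is at least k_off, five dissociation half-lives leave an error of about 3% at most. This curve can never fall, however, so it cannot describe her samples.

Now let the sites drift slowly toward lower affinity. The binding they can support becomes a moving target:

T(t) = P + C·exp(−k_slow·t).

Let actual binding pursue that target quickly:

dB/dt = k_fast·[T(t) − B].

Solving with B(0) = 0, and writing A = C·k_fast/(k_fast − k_slow), gives

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

Binding rises past P and returns from above. This description is empirical, and cooperativity within oligomers is only a possible explanation. A chase need not reveal k_slow, so single-exponential dissociation is no reassurance.

After the peak, the fast term vanishes, leaving a fractional overestimate of

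(B − P)/P ≈ (A/P)·exp(−k_slow·t).

Keeping this below a tolerance ε requires

t ≥ ln[A/(εP)]/k_slow.

Thus the slow decline sets the incubation time, and stopping nearer the peak increases the error.

To determine P, she must sample the first hour densely and continue through 3, 6, 9, 15, and 21 hours, fitting with P free. Continuing loss would suggest inactivation, while a stable positive P favors redistribution. For her system, the peak comes at about 20 minutes and binding is constant from 9 to 21 hours. She should therefore incubate for about 15 hours, after confirming the plateau at each concentration, and expect a Kd near 10 nM.

Finally, the endpoints should lie on an independent 15-hour saturation curve. Because an unstable subpopulation can produce the same equation, she can resolve any remaining doubt by adding saturating radioligand late. Weakened sites should refill, whereas denatured sites cannot.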